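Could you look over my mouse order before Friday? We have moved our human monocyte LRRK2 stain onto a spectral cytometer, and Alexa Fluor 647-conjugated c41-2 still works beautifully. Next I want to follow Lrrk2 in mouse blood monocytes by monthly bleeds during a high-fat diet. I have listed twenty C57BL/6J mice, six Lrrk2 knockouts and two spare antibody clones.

Those bleeds could wrongly suggest that monocytes lack Lrrk2. Cultured mouse macrophages hold about one-fifth of the human amount, so wild types may overlap knockouts even after spectral unmixing, whichever clone you use.

Spend the spare antibody money on BAC transgenics expressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages reach roughly human levels. At each bleed, subtract the median fluorescence of knockout monocytes stained in parallel from the transgenic median. Report this as overexpression. Evidence is limited, so include a few nontransgenic littermates to test native detection.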